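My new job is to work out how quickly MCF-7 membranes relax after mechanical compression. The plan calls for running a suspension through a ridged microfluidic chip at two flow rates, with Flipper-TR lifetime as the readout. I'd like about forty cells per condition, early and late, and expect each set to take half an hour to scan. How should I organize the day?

I should stain the cells alive and fix aliquots by the clock, once a pilot supports it. A half-hour live scan would blur early and recovered cells together. Fixation a minute after compression leaves a lifetime increase of around ten percent, whereas ten more minutes of waiting erases it. The fixative therefore belongs beside the chip.

For the pilot, I'll put stained cells in 1× and 0.5× PBS, imaging half of each live as I fix the rest. The diluted sample must read higher both times.

Staining takes 40 minutes at 37 °C with 1 µM probe. Every tube gets 4% paraformaldehyde for 15 minutes at room temperature and two PBS rinses. I'll settle cells on poly-L-lysine, scan their equators, fit two exponentials and keep the component with most photons.

If, as seems likely, that value records how tension had arranged the lipids when fixative arrived, its decline will trace relaxation. I'll report changes against identically fixed untreated cells, since the osmotic pair supplies no absolute scale. Provided the pilot passes, I'll fix at one and eleven minutes for both flow rates.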